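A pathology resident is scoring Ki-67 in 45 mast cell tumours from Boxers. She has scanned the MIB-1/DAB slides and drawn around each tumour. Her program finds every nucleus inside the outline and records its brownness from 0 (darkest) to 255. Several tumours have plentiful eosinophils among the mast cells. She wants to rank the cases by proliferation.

**1. Why might the usual count of all brown nuclei misrank them?**
Eosinophils often stain faintly and nonspecifically. Although they do not divide, they can therefore inflate both percent positive and positives per mm².

**2. What should she calculate instead?**
She should divide strongly stained nuclei by tumour area in mm². She can start below 70, adjusting on inflamed slides to reject granulocytes and keep clearly labelled tumour nuclei.

**3. Does this count only tumour cells?**
That is unproven without double labelling, such as KIT with Ki-67. Heavily inflamed cases still need flagging.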